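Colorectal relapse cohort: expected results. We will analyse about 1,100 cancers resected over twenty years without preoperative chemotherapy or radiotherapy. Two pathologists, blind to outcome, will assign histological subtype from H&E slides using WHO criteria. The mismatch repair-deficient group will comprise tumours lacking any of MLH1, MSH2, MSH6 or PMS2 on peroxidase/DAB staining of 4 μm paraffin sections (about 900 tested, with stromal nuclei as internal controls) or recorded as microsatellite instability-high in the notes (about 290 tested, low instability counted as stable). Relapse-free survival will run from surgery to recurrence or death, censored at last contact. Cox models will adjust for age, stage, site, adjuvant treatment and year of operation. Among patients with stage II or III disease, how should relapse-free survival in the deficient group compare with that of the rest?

Mismatch repair-deficient tumours accumulate frameshift neoantigens, attract cytotoxic lymphocytes and metastasise less often. They should make up roughly 10–15% of tested cases, enough for a useful comparison.

Defining the group by either of two tests could matter if the tests identified different tumours, but protein loss and high microsatellite instability agree in over 90% of cases. Stromal controls guard against false loss of staining in old blocks, and low instability is appropriately grouped with stable disease. The few misclassified tumours, including any untested ones counted among the rest, would only slightly weaken the contrast. Deficient tumours are more often right-sided and stage II, and sporadic cases occur in older patients, but the model adjusts for these factors and for treatment and era. Unrelated deaths will dilute the difference somewhat.

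The deficient group should have longer relapse-free survival, with an adjusted hazard ratio of roughly 0.5–0.8 and an advantage that is probably clearer in stage II than in stage III.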